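Measuring brain serotonin after a behavioural experiment is meant to verify that a chemical lesion worked. In rat orbitofrontal cortex, however, a steep local depletion can vanish within about three months, probably as surviving neurons regrow their fibres. The final assay then gives no hint of the lesion.

In general, a check that an intervention worked is useful only until the tissue undoes the change.

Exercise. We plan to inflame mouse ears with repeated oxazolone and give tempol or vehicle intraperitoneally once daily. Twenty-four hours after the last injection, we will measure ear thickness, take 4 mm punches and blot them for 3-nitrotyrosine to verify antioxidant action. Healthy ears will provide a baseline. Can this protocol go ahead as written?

Solution. Verification again comes long after treatment, leaving room for the measured quantity to recover. Tempol corresponds to the lesion, and fresh nitration to returning serotonin, so an effective dose could be scored as a failure. Unlike the lesion, though, a dose is easily repeated just before sampling.

In imiquimod-treated mouse skin, tempol's reduction of 3-nitrotyrosine is present at 30 minutes and gone by 24 hours, despite improved pathology. Whether oxazolone-treated ears rebound needs checking. Amend the protocol to pilot collections at 30 minutes, an intermediate time and 24 hours, each with vehicle controls. If suppression appears only early, measure thickness on the final day, give one more injection, and snap-freeze the punches at the interval that the pilot supports.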